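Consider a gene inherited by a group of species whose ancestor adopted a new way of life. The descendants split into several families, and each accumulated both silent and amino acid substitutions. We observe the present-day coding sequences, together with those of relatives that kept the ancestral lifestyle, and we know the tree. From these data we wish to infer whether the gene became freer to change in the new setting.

The families have evolved independently since they split, so each has its own history of selection, whatever lifestyle they share.

Selection leaves its trace in ω, the ratio dN/dS. Weakening it moves ω towards 1, and strengthening it moves ω away. RELAX captures both with ω(test) = ω(reference)^K. For a site class with reference ω = 0.25, K = 0.5 gives a relaxed value of 0.5, whereas K = 2 gives an intensified value of 0.0625.

Now let family A have a true K above 1 and family B a true K below 1. Labelling both as test imposes K(A) = K(B). The fitted compromise leans towards whichever family supplies more information, often the one with more or longer branches. If that is A, the estimate can exceed 1. The significance test compares this shared value with K = 1 and never examines whether sharing was justified. A converged, highly significant fit can therefore have the wrong sign for B. This argument shows that reversal is possible without telling us its frequency.

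The procedure follows from removing the imposed equality.

1. Place verified stops, frameshifts and splice defects on the tree as independent evidence. Retain alignable pseudogenes with disrupted codons masked.
2. Fix the subclades in advance, so that results cannot influence the grouping.
3. Obtain a provisional pooled K.
4. Estimate K for each subclade, internal branches included, against one explicitly specified outside reference. Leave its sister groups unlabelled, since adding them to the reference would shift the baseline. Correct for multiple tests.
5. Accept the pooled summary if directions match. Otherwise, report the separate estimates and refit the pool without the apparent driver.
6. Check against the mutation map and branch-model dN/dS. Refit without pseudogenes to assess intact copies, and partition related genes identically to assess specificity.

Each division leaves fewer substitutions per estimate, so stop before groups shrink to a few short branches, and draw no conclusion from nonsignificance. Since K describes selection, a low value cannot establish loss of function. Since it requires an alignment, badly eroded genes must be judged by their inactivating mutations.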